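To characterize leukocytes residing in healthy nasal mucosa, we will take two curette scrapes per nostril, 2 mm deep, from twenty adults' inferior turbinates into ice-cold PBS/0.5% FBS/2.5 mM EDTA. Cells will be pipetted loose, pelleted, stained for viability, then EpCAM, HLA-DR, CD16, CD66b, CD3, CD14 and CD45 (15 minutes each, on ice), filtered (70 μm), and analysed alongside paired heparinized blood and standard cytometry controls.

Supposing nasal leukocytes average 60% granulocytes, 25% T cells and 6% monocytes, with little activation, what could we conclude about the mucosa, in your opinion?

Let's follow the leukocytes from the turbinate to the plot. The curette collects epithelium and perhaps some underlying tissue, leaving most deeper cells behind. It also crosses a very vascular surface, so any blood released goes into the same tube.

How much blood would matter? One microlitre carries roughly 5,000 to 10,000 leukocytes, while small scrapes of healthy mucosa might yield, roughly, thousands to tens of thousands. A few microlitres could therefore rival or swamp the tissue cells.

Next we pipette in cold EDTA, without digestion. Blood cells are already free, whereas intraepithelial T cells, macrophages and dendritic cells may stay inside fragments. Both pellet, but the 70 μm filter removes the larger fragments, enriching further for blood. At the cytometer, CD45 and the lineage markers label both sources alike, and EpCAM only confirms that we collected epithelium.

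Now we look at the result: 60% granulocytes, 25% T cells and 6% monocytes, with little activation, is essentially normal blood. Neutrophils do occur in healthy noses, but we would expect migration to raise their CD66b, and mucosal T cells to show more HLA-DR than circulating ones. The paired blood lets us check this, but a match would leave us with no evidence of tissue origin.

So we could not conclude that the mucosa houses this mixture, or that its resident cells are quiescent. The likeliest reading is substantial blood carryover, compounded by poor release of tissue cells. We should count erythrocytes in an unlysed aliquot and use each donor's blood ratio, roughly 700 red cells per leukocyte, to estimate the blood contribution. We should also add CD69 and CD103 to identify resident T cells, and digest the material left on the filter to see what we lost. Only if the blood contribution proves small would these percentages describe the easily released cells of the superficial mucosa.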